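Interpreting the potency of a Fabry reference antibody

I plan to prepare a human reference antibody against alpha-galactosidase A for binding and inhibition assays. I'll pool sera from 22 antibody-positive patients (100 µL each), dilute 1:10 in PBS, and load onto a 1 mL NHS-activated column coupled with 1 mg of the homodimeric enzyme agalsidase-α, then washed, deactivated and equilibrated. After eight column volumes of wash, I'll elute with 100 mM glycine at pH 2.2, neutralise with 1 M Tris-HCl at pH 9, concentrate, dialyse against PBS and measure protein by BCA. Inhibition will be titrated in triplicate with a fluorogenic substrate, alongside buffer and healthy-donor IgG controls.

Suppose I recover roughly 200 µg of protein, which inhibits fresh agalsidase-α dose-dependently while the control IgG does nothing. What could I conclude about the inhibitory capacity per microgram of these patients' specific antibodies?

Let's draw what sits on the column. Agalsidase is a noncovalent dimer, and coupling needs to anchor only one subunit to retain both. Routine washes leave that dimer largely intact, but pH 2.2 should dissociate it. Any unanchored partners then emerge with our antibody. After neutralisation, those retaining or regaining epitopes can bind it, and concentration and dialysis will keep them in the preparation.

How much would matter? Our 200 µg, if entirely IgG, represents roughly 2.7 nmol of binding sites. The column carries about 20 nmol of subunits. Releasing just 5% gives 50 µg, or 1 nmol, which is a quarter of the measured protein and enough to occupy over a third of the remaining sites. We don't know the actual leakage, but that scale is plausible on a column's first acid exposure. BCA counts the contaminant while bound antigen blocks antibody, so both errors lower apparent potency. Healthy-donor IgG reveals neither.

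Acid could also damage some IgG, although prompt neutralisation usually makes that a smaller concern.

We can conclude that the pool contains inhibitory antibodies, but the measured inhibition per microgram probably underestimates their capacity. We should look for a roughly 50 kDa enzyme band by anti-galactosidase western blot or nonreducing SDS-PAGE, since reduced heavy chain would hide it. An activity test could miss acid-inactivated enzyme. Before assigning a reference potency, we should purify on a column stripped with blank acid elutions, or separate antigen from IgG under dissociating conditions, then quantify IgG specifically and repeat the titration.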